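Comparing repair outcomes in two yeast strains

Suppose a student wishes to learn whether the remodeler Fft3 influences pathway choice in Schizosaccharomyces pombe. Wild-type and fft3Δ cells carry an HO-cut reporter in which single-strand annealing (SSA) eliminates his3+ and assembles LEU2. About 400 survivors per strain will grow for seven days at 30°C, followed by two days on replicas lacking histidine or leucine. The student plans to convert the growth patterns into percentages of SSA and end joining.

Growth patterns alone give the wrong percentages for this mutant. Even on this schedule, most or all of its His− Leu− colonies hold the SSA product. Why they fail under selection is unknown. Entering them as end joining understates SSA and makes the mutant appear to have changed pathways.

The assignment must come from DNA. Return to the nonselective plates, isolate single colonies from 10–20 double negatives of each strain, and sequence amplicons covering LEU2 and the cleavage site. Include the parent and a Leu+ clone for comparison. SSA leaves an assembled marker with the intervening DNA removed. End joining is recorded only when its junction is read, and a clone yielding no amplicon is left unclassified.

Next calculate f, the number of sampled clones with the SSA product divided by the number tested. Provided the sample is representative:

Corrected SSA = colonies scored as SSA + (f × all double negatives)

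Allow for the background in uninduced cultures and state a binomial interval for f. Base the comparison between strains on these corrected values.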